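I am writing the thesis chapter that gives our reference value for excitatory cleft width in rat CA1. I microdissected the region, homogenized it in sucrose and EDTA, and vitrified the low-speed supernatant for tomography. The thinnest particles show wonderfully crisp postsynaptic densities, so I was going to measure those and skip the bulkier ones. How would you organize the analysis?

Keep the bulky ones. Your thinnest particles probably carry just an open postsynaptic patch, and their clefts can be around 40 nm, some 30% above the intact 31 nm, even with crisp densities. Those with sealed postsynaptic compartments should be nearer 32 nm and provide a built-in control.

Scroll through each volume and sort the particles into sealed, open and uncertain before measuring. Report separate means for every preparation. The widening is not established across protocols, so see whether it recurs, and quote the sealed value once it agrees with intact synapses.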